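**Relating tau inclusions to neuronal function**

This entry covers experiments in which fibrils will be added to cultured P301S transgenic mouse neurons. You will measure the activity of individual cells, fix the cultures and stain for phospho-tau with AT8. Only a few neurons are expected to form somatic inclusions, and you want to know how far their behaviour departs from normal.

1. Plate seeded and unseeded cultures of both P301S and non-transgenic neurons. Inclusion-free neighbours can carry diffuse and punctate AT8 that detergent extraction removes, so an apparently clean control may be affected. Whether that signal impairs cells is unsettled.
2. Pilot replicate seeded and unseeded P301S coverslips, because findings vary between labs. Fix in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and a neuronal marker. Extract sister coverslips to confirm insoluble inclusions.
3. Measure inclusion-negative somata and neurites blind, at identical, sensitive settings. Compare against unseeded cells, since weak axonal AT8 can occur without fibrils.
4. If seeding lifts unextracted AT8 beyond replicate scatter, classify without extraction. If both conditions look alike, diffuse signal cannot distinguish them, so score only inclusions with MC1, pFTAA or extraction.
5. Measure function in all four groups, since comparing two affected populations can understate a difference. Count neighbours as unaffected only when both staining and function match unseeded P301S neurons. If they differ, or too few qualify, make the unseeded cultures your reference.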